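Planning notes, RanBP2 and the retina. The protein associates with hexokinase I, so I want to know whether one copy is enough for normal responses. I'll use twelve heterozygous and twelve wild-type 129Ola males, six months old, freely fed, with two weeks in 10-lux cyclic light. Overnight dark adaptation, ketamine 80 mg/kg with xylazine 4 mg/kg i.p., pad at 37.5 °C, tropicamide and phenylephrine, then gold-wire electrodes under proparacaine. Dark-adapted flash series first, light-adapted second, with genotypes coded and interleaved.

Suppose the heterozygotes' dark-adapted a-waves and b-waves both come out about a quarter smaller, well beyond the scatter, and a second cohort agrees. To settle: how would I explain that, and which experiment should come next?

The dark-adapted a-wave mainly reports rod photocurrent, while the b-wave comes largely from the bipolar cells that rods drive. A proportional fall in both therefore points first to the photoreceptors, with the smaller b-wave inherited from reduced input.

Anaesthesia deserves consideration because ketamine with xylazine raises blood glucose in fed mice, glucose can affect retinal responses, and RanBP2 has a metabolic connection. A rise shared by both groups would not itself create a difference, however. To explain a quarter of the amplitude, heterozygotes would probably need substantially lower glucose than wild types in both cohorts. The rise is driven largely by xylazine suppressing insulin release, which should occur in both, and impaired glucose use through hexokinase would, if anything, leave heterozygotes with higher levels. This explanation is therefore unlikely, and tail glucose readings during a later recording would check it cheaply.

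The more important ambiguity is whether each rod responds less or there is simply less rod tissue. At six months, roughly a quarter fewer rods or correspondingly shorter outer segments could give the same traces. Two weeks in dim light makes recent light damage unlikely, but cannot reverse earlier loss or a developmental shortfall.

The result would mean that one copy of RanBP2 is insufficient for normal retinal responses under these conditions, most likely through a rod deficit. Reduced hexokinase I support for the energetically costly dark current is a reasonable hypothesis, although RanBP2 also has transport and protein-handling roles. The next experiment should measure outer nuclear layer thickness and outer segment length in one eye, and hexokinase I abundance, activity and ATP in the rapidly collected fellow retina. Preserved structure with reduced hexokinase and ATP would favour a metabolic defect, which restoring hexokinase I in rods could then test causally. Thinning would instead point to impaired rod development or maintenance.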